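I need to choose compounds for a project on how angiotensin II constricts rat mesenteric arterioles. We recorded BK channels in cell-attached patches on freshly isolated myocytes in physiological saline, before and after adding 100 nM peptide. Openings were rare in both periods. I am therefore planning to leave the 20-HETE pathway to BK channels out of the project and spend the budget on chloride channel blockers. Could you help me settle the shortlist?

Most people would compare those two periods and drop BK, but angiotensin II raises calcium, which activates BK and can hide inhibition. Retest before shortlisting. Add 1 µM ionomycin in saline containing 1.8 mM calcium, record a stable plateau, then add the peptide with ionomycin still present. Using NPo, the mean number of open channels, calculate inhibition as 1 − NPo(both)/NPo(ionomycin), and compare with vehicle. Holding calcium high prevents a further rise and supplies activity to inhibit. Avoid removing calcium, since that may disable the calcium-dependent signaling you are testing.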